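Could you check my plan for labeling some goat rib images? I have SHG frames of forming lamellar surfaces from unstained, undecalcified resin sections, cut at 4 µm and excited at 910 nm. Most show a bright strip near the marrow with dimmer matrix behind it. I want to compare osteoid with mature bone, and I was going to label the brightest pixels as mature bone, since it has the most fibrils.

That would probably swap your labels. Expect deep, unmineralized osteoid to outshine adjacent mature bone despite having far fewer fibrils. Its collagen molecules appear ordered already, and mineral may attenuate the bone's signal.

Take backscattered electron images of the very rib sections you imaged, because even consecutive sections differ too much. Register them to the SHG frames using osteocyte lacunae. Label the mineralized matrix as bone, and provisionally label the bordering strip with SHG but little or no mineral as deep osteoid. Evidence for this brightness ordering is limited, so confirm it in each goat.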